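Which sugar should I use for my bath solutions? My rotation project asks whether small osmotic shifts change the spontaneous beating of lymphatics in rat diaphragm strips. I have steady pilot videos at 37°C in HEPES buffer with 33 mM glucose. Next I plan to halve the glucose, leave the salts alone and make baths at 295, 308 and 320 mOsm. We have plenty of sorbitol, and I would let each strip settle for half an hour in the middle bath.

Use mannitol with 16.5 mM glucose, and let strips settle in glucose-only buffer. Even at constant osmolarity, replacing glucose with sorbitol costs roughly a fifth to half of the beat rate, depending on dose, so your baths would vary two things together. Mannitol is dependable for only about 20 minutes, which your settling period would exhaust. Spend five on baseline and the remainder on one test bath. Before starting, compare both your glucose concentrations with about 5 mM, because glucose can also inhibit beating. Settle strips and validate the swap at non-suppressive levels.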